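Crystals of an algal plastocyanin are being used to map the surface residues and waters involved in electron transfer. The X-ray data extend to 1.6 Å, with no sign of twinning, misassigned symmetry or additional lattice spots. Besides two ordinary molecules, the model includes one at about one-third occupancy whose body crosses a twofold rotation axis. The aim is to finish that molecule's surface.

Let P be that molecule's density and P′ its rotated image. The crystal presents (P + P′ + 0)/3, and no contour threshold can disentangle P from P′.

Now imagine P, P′ and a vacancy in successive cells, say along c, provided they pack cleanly and obey the space group. Repeat the ordinary molecules identically in each, and make all occupancies 1. With c′ = 3c, this construction gives

F_super(h, k, 3l) = 3F_original(h, k, l).

Thus the measurements, reindexed as (h, k, 3l), supply every third layer. Alone, they reproduce the overlap. Everything distinguishing the three sites lies in the missing layers. Hence you must extend free-R flags to those layers, retaining existing assignments, so that REFMAC5 fills them with calculated values in the 2mFo−DFc map.

Rebuild in that separated density, regenerating the translated molecules each round and restraining them by NCS. Since the added terms are not observations, validate geometry throughout and deposit in the original cell, with the molecule and its waters at 0.33. Practical evidence is sparse, so inspect R-free and difference density after one final refinement there.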